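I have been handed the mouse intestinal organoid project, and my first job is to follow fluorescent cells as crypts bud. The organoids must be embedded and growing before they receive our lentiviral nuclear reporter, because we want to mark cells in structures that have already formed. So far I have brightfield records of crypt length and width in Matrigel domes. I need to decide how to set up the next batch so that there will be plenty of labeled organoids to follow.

A fluorescent organoid appears only when vector travels from the medium through the gel and enters a cell. Set Matrigel all but stops that journey, so copying our present domes would leave me with almost nothing to follow.

I will instead mix Matrigel 1:1 with packed 0.5 wt% alginate microgels at 4 °C, seed near the surface, and set it at 37 °C for 5–10 minutes. The vector can then go into the overlying medium. I might have expected the remaining Matrigel or the alginate mesh to block it, but this composite is far more accessible than either would suggest. I will not raise the alginate, because 1 wt% microgels or a 2:1 slurry ratio make crypts shorter and wider.

The expectation that roughly nine in ten organoids will label comes only from breast cancer organoids with one reporter. I will therefore pilot dose and exposure in my intestinal cultures, alongside pure Matrigel, suspension-transduced and vector-free controls. A few days later, I will count both positive organoids and labeled cells within each, at several depths.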